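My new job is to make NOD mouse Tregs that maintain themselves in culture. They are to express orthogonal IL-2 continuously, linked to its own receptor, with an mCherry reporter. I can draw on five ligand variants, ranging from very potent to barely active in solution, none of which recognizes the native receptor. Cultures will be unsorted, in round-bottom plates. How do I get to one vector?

Feeding the untransduced neighbors would be the usual fear, but their native receptors can't use these ligands.

What gives me pause is that the agonist never leaves. With a partner always within reach, getting bound is easy, and keeping receptors in service may become the limit. A firm grip could get them cleared almost as soon as they are made, although that's conjecture.

If I pick the top of my potency list, then, I may get cells that behave as though unfed, and leave the useful ligand in the freezer. Mouse Tregs can show just this reversal, with a weak tethered variant sustaining STAT5 signaling where a potent one barely registers. Too little is known to name an ideal affinity.

I'll keep all five, and try each on glycine-serine and CD25-derived linkers of 15–26 residues. Alongside starved and fed controls, I'll read phospho-STAT5 at 15–18 hours after transduction and around day three. The deciding number will be the mCherry-positive fraction after five days of withdrawal divided by that after one, with Bcl-2 and dye dilution to confirm it.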